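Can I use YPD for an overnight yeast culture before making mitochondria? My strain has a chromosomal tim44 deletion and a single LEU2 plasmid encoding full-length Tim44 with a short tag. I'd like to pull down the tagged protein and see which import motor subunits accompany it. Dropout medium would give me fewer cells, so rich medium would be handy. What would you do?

Yes, use YPD. Rich medium is a concern when yeast live on two overlapping, plasmid-borne Tim44 halves, because full-length protein can reappear overnight and mask the split strain's defects. Your plasmid already encodes the whole protein, and it carries the cells' only copy of this essential gene. Cells that lose it cannot keep growing, so viability maintains it for you. Inoculate from your usual stock plate, grow overnight, harvest at your normal density and go ahead with the mitochondrial isolation and pull-down.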